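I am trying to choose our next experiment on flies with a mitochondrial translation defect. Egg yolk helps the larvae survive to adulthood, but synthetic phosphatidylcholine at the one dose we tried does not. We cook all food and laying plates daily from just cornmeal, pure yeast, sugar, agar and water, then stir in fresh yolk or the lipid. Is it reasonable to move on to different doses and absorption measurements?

Yes, run the dose series first, centered on the amount of phosphatidylcholine that the yolk supplies. Food containing nipagin would call for an earlier test with and without it, because that preservative can stress mitochondria and may conceal a purified supplement's benefit. Your recipe contains no preservative, so that test is unnecessary.

Confirm the lipid's purity, then feed each dose to mutants and healthy larvae in replicate vials, alongside yolk and unsupplemented controls. Compare survival and check uptake with labeled lipid. Reformulate if absorption is poor, and try other yolk components or combinations if it is adequate without rescue.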